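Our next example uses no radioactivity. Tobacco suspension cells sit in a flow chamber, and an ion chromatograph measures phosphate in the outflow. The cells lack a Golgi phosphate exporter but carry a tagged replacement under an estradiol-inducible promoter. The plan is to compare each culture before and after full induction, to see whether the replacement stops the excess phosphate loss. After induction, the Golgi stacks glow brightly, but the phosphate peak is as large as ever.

Bring expression to the wild-type level before you judge rescue. Titrate the inducer against measured transcript, and confirm with two native-promoter lines, running wild type and the knockout alongside. Normal release there means the fusion works. Why not simply compare off with fully on? You may jump from one cause of loss to another. Full induction can put a faint fraction of the transporter on the cell surface, where it probably exports phosphate, and the chromatograph cannot distinguish that from secretion. Test full induction separately, in wild-type cells against an empty vector.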